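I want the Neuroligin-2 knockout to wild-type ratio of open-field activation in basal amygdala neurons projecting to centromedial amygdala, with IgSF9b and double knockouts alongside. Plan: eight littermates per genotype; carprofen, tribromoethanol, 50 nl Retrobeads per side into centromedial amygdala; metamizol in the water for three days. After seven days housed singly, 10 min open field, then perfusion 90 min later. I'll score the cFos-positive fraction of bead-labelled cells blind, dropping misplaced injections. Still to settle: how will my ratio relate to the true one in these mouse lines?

The beads go into the centromedial amygdala, itself an output of the anxiety circuit, so the labelling could in principle alter the behaviour being mapped. To distort the ratio appreciably, it would have to affect knockouts and wild types differently, or drive activation so high that the difference between them was compressed.

Neither seems likely here. A 50 nl injection is small, latex beads are fairly inert and stay near the deposit, and the counted cell bodies lie in the basal amygdala, outside the injection site. cFos induced by surgery subsides within hours to a few days. Anaesthetic and carprofen will have cleared by testing, and metamizol ends four days beforehand. Every genotype has the same surgery and week of single housing, so any shared proportional effect cancels. A shared additive rise would pull the ratio slightly towards one, but ten minutes in an open field should activate only a minority of these neurons, leaving ample room for a genotype difference.

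The readout also suits the question. Perfusion at 90 minutes is near the cFos protein peak. Expressing positives as a fraction of bead-labelled cells allows for variation in tracer uptake, while blind scoring and exclusion of misplaced injections protect the comparison.

I expect the measured ratio to approximate the true knockout to wild-type ratio, with sampling error as the main uncertainty. As a rough guide, if the between-mouse coefficient of variation is 30%, eight per group gives a standard error of about 15% on the ratio, and a 95% interval of about 30% either way.

Proceed as planned. Pool sections and hemispheres to give one value per mouse, balance genotypes across surgery days and staining batches, and report the ratio with its confidence interval. Treat the IgSF9b and double knockouts the same way.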